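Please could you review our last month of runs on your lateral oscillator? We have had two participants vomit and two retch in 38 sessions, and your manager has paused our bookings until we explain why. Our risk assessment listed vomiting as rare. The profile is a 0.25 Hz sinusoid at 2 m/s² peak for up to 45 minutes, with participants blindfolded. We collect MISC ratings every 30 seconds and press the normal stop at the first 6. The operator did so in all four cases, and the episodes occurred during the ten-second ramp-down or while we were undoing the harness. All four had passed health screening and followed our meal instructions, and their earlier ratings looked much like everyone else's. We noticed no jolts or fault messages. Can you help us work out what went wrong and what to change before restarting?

The likeliest explanation is that stopping at 6 leaves no dependable margin, though we'd need the run logs to exclude other causes. Your stimulus is strong and near the most provocative frequency. MISC 6 already means nausea, which can become vomiting within seconds, even after unremarkable ratings or once motion ends. Your operator followed the protocol, and four in 38 (about 11%) is unsurprising with it. If you need to reach 6, list retching or vomiting as expected in the risk assessment and consent form, planning for up to roughly one session in four.

Late reporting could contribute, so ask the four when nausea began. If it preceded their first 6, retrain participants on the scale. A motion problem is less likely, but check with an accelerometer on a ballasted run, including the stop, and have any overshoot corrected. Keep the smooth ramp-down.

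For the restart, I'd have changes called out immediately and stop at 5 or higher, at any two-point rise between checks, or on pallor, sweating or repeated swallowing. Reduce the peak to about 1.5 m/s², which mainly delays nausea, and exclude the highest MSSQ scorers. Give participants a stop button and a sick bag to hold. Once stationary, remove the blindfold, turn on a fan and keep recording while they sit with their head still for a few minutes, since moving during unbuckling can tip them over. Release them immediately if they retch or ask.

Send these changes to the manager and your ethics committee, proposing a review after ten sessions. Don't promise that vomiting will be rare: the lower threshold is unproven, and ten participants without an episode still leaves a possible risk of about 30%. If it recurs, drop to 1 m/s² and stop at 4.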